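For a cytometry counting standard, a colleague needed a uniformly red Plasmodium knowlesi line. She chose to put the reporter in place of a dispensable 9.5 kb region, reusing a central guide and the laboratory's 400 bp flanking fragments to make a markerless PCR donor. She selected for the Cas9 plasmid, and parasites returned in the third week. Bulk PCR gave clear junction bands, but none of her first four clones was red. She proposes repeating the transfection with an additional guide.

Lengthen both arms to at least 800 bp in any repeat, and stay with the present guide. Her flanks lie nearly 5 kb from the cut, where 400 bp arms should leave something like a seventh of survivors edited. Four negative clones are unsurprising at that frequency. Doubling the arms should lift the share to roughly half, making 8-12 clones ample.

A second guide would assume that one cut cannot serve such distant arms. In this species it can, most likely because canonical end joining is absent and cut parasites seldom survive without the donor.

She may even be able to use the culture she has. Its junction bands say nothing about how common the edit is, so she should count the red fraction, p, directly. Screening ln(0.05)/ln(1 − p) clones gives a 95% chance of a positive, which means about twenty at one in seven. The same count will check any rebuilt donor, as these expectations have not been established across loci. Her final clone should have both junctions and lack the replaced sequence.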